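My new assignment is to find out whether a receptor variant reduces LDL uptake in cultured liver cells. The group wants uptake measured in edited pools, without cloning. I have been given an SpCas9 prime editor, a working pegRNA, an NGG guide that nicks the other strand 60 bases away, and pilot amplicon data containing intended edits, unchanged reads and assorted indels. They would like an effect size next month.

Such indels often arise when both strands are nicked together, which our guide allows because it recognizes unedited DNA. Broken receptors would lower uptake and make a harmless variant look damaging. Before measuring anything, I will scan the edited sequence, opposite the pegRNA protospacer, for guides whose targets depend on the edit, accepting NAG as well as NGG PAMs. Weak NAG recognition can suffice, though evidence is limited. I will test these first, keeping one only if it beats the pegRNA alone with acceptably few indels.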